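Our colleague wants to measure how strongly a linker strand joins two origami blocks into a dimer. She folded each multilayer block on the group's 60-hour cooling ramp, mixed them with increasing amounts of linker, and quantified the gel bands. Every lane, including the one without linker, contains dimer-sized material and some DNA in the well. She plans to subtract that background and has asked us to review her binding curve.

A long ramp is the customary precaution, but folding often finishes within hours, and continued warmth probably joined her blocks before any linker arrived. Subtraction cannot correct the uncertain monomer concentration. She should refold before fitting. For each block, she should denature at 67 °C and record 350 nm light scattering while cooling 1 °C every 30 minutes. Her new program should denature, visit only the steps with large rises, hold each until its plateau, and drop quickly to 4 °C. Gels and imaging should confirm good monomers before she repeats the titration.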